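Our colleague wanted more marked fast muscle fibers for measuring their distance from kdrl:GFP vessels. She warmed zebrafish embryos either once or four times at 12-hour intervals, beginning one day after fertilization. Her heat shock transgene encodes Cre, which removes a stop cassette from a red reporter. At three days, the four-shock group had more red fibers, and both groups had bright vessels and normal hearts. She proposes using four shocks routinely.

A hasty verdict against four shocks would blame the heating schedule for an effect that depends on the protein induced. Repetition can wipe out a response when it prolongs a normally short-lived fate signal, as when repeated Etv2 pulses eliminate the ectopic kdrl:GFP that a single pulse produces.

Her transgene makes Cre, which specifies no cell fate. Excision is permanent, and each shock gives unmarked fibers another chance to recombine. Her reading that labeling accumulates is sound. She should adopt four shocks and proceed with the distance measurements.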